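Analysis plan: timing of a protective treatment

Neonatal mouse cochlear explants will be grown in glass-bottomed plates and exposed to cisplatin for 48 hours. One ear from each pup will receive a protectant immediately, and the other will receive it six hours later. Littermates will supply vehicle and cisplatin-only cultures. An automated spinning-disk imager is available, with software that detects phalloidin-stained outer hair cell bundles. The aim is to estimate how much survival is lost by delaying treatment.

The primary endpoint will be the number of bundles connected to a myosin VIIa-positive cell body. Detection of bundles alone is insufficient because cisplatin can leave them in place without a body, and the software would record these as survivors. Pairing ears does not cancel an error that may vary with treatment timing.

All wells will receive both labels. Stacks will span the bundles and the entire bodies over matched 220 μm apical and basal segments, which will be analyzed separately. Connections will be assigned in three dimensions, since flattening can superimpose a remnant on an adjacent cell. A blinded reader will verify assignments in individual planes from every arm.

The output will list connected bundles, unconnected bundles and bundle-free bodies. The last category may include living cells and will be reported on its own.

Each ear's connected count will be divided by the vehicle mean for that endpoint and multiplied by 100. The effect of delay will be the mean within-pup difference, with its confidence interval. Conclusions will concern structural integrity at fixation.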